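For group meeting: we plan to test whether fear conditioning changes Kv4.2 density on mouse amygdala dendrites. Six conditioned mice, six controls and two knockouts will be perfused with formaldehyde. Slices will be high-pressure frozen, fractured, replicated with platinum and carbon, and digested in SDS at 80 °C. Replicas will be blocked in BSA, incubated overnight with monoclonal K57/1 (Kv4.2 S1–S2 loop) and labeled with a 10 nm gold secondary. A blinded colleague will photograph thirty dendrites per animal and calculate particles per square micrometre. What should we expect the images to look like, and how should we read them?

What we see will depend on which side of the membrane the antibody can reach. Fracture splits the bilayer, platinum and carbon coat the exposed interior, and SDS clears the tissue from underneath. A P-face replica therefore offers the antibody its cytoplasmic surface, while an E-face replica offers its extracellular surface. On a topology diagram the S1–S2 loop lies outside the cell, which points to the E-face. Before making that a counting rule, we should ask how we would tell misplaced expectations from failed labeling. The knockouts allow this, provided we inspect both faces, because gold that vanishes without Kv4.2 depends on the channel wherever it lies.

That matters here. K57/1 has been found experimentally to label the P-face in aldehyde-fixed amygdala, something nobody could derive from its immunogen. Processing might move the loop, but that is only a suggestion, and the pattern itself rests on limited observations.

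We should therefore expect gold on the particle-rich dendritic faces and should not take bare E-faces to mean that the channel is absent. We will keep the protocol and first score the two faces separately in one control and one knockout. Once that confirms the labeled face, we will photograph thirty dendrites per mouse on it, subtract its knockout density, and compare the groups with each mouse as one observation.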